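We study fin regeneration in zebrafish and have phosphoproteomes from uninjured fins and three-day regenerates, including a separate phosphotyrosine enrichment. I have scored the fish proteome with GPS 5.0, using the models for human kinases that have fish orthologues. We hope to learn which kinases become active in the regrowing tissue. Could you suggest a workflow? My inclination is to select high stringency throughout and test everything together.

Measure substrate sharing on the fish predictions before fixing a threshold, and do it separately for the two kinase classes. On human proteins, stricter GPS 5.0 cutoffs separate serine/threonine kinases but blur tyrosine kinases, including distantly related ones. Whether that carries over to zebrafish needs checking.

Keep experimentally observed fish phosphosites. Apply false-positive rates of 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. Call two kinases strongly overlapping when their common sites make up about half or more of their combined distinct sites. For each class, take the cutoff leaving the fewest such kinases while retaining enough measured sites. Map the remaining pairs against kinase families and interpret each cluster as a unit.

Should overlap climb with stringency, temporarily remove the sites assigned to the most kinases and recalculate. A marked fall points to a shared core of top-scoring sites. Also see whether strict assignments increase with a site's database listings, which would hint at study bias, although sparse fish annotation may leave this inconclusive.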